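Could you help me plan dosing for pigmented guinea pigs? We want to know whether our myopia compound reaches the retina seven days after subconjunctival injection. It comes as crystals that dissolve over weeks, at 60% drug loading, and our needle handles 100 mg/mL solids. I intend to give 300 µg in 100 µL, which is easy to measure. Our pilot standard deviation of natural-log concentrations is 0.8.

You could wrongly conclude that the compound barely reaches the retina, because diluting such crystals can cut tissue levels severalfold. The extra scleral coverage may be outweighed by greater contact with the conjunctiva's blood and lymph drainage.

Find your smallest volume by dividing the dose by loading times injectable solids. Your suspension can carry 60 µg of drug per microlitre, so use 5 µL. Check by assay that your syringe reliably expels the full dose, place it toward the back of the eye, and note any backflow.

Support for this choice is limited, so test it in your species against 100 µL, changing only the saline. For 80% power at two-sided 5% significance, each group needs about 1 + 16(s/ln R)² animals. Your standard deviation s of 0.8 and a fold difference R of 3 give ten.

Set the quantification limit for the dilute group and include active metabolites. If your compound binds melanin, carefully separate the choroid and pigment epithelium, which could otherwise inflate the retinal reading.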